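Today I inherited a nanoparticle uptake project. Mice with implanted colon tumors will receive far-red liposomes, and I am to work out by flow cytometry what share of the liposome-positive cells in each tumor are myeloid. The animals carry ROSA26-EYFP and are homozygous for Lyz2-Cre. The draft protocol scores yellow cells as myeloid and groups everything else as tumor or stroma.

I cannot assume that dark cells are nonmyeloid. Mammary tumors can leave around 80% of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells unlabeled, even with double Cre, so good labeling in healthy blood is no guarantee. Labs disagree on this, and colon tumors may differ. I will assign identity with antibodies, then check each population's EYFP-positive fraction against a Cre-negative tumor. I will also run blood and lung, where almost fully labeled alveolar macrophages would show that the genetics work.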